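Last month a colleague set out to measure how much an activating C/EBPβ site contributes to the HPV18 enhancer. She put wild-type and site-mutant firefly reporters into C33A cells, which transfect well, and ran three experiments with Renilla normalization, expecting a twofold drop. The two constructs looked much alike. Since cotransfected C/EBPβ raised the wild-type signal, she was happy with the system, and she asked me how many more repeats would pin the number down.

My review was that she should reconsider the cells before repeating anything. In C33A, expect a mutant/wild-type ratio near 1, even for a mutation that costs about fourfold in HeLa. C33A has little or no BRM and BRG1, the SWI/SNF ATPases that help C/EBPβ activate transcription. Her cotransfection offers no reassurance, because excess activating C/EBPβ stimulates the promoter even in this line, possibly indirectly. A working repressive site would not settle it either. I suggested six steps.

1. Blot candidate cells for BRM, BRG1 and the C/EBPβ isoforms. More activating LAP relative to inhibitory LIP may give a larger effect.
2. Pilot both plasmids in HeLa beside C33A, adding primary keratinocytes if available.
3. Include a known activating-site mutant as the positive control.
4. Titrate from 25 to 200 ng of reporter per well in 96-well plates, keeping Renilla fixed. Within each cell type, divide the area under the mutant's normalized curve by the wild-type area.
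5. Plan about n = 8(s/d)² + 2 independent experiments per cell type, where s is the pilot standard deviation of log2(mutant/wild type) and d is the log2 effect sought. This gives 80% power at a two-sided 5% level. To claim no effect, set an equivalence margin beforehand and require the 90% confidence interval to lie inside it.
6. If C33A still shows nothing, confirm that the mutation abolishes binding in vitro and that the same plasmids differ in HeLa. Together, these would show that the site's function depends on cell type.

I added that the evidence is limited to transient reporters and that laboratories report mixed results, so her own pilot must decide. The SWI/SNF explanation remains a guess until someone restores BRM or BRG1 and retests the pair.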